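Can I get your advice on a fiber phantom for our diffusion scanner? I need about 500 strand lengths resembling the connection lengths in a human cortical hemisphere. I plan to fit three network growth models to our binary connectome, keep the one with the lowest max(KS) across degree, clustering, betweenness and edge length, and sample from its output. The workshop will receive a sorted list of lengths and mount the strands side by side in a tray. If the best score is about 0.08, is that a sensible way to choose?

Yes. A low max(KS) misleads when it is taken to mean that a model connects the right regions, because the score ignores where edges and hubs lie. Your workshop receives only a sorted list of lengths, which would be the same whichever regions those connections joined. Matching a distribution is the whole job. A score of 0.08 means that the fraction of connections below any given length differs from the real fraction by at most eight percentage points. Take the model with the lowest score, draw your 500 lengths and send the list.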